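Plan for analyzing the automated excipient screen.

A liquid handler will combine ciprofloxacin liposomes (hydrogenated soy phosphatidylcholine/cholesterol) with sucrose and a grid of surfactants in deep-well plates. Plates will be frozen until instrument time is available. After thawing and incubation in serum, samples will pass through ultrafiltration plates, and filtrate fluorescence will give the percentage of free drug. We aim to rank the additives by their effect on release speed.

Wells will be inspected at thawing and thirty minutes later, and rejected for sediment or worsening haze. Despite sucrose, polysorbate 80 should agglomerate, unlike polysorbate 20 or Brij 30.

Ranking raw fluorescence would reward drug freed before incubation. We will therefore report starting percent free drug, R0, alongside thirty-minute release, 100 × (R30 − R0)/(100 − R0). Compatible surfactants should mostly raise R0, with the crystallized remainder releasing at approximately half the unfrozen speed. Because supporting evidence is slight, unfrozen and surfactant-free frozen wells will check this in plates.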